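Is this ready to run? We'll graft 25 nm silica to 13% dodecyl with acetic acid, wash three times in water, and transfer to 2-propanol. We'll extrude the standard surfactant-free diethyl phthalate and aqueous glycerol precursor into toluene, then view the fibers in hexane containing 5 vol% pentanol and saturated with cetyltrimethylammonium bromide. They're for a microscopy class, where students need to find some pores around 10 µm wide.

Disintegration in hexane is the common worry, but your imaging additives guard against it.

Your work-up does resemble a troublesome one, in which particles carry the effects of an acidic bath into their next solvent. Three washes leave this silica near pH 3. Anyone seeking sub-micrometer domains must raise it to 7–8 in water first, which refines them about tenfold for reasons not yet understood.

That is a loss only when fine pores are wanted, however. At 13% grafting, pH 3 gives just the size your students need, and variation across the fiber won't stop them finding it. Go ahead without adjusting the pH: wash, exchange twice into 2-propanol, and cast at 16 wt% particles.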